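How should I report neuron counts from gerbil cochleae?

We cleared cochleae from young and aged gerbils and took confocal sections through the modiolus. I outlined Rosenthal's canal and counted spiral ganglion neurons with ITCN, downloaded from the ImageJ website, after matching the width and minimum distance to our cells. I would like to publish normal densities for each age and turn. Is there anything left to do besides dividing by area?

Best answer: Yes, look for a threshold field in your plug-in first. ITCN exists in two versions, and the ImageJ website's copy reportedly has no such field and runs at 0.0. It can report roughly 1.6 times as many neurons as a person finds, probably because it accepts faint intensity peaks as cells. Correct size settings do not prevent this.

Install the version from the Center for Bio-Image Informatics at UC Santa Barbara and rerun your outlines at threshold 0.1, using about five mid-modiolar sections per region. Then ask a colleague to count some of the same outlines blind, covering every turn. For each turn, divide the manual total by the automated total and multiply your new counts by that ratio. Density per 10,000 µm² is 10,000 × count / area in µm².

You may see counts made at 0.0 multiplied by 0.63. That shortcut rests on limited guinea pig evidence, so gerbils need their own calibration. In your paper, give the download source, the threshold and any factors you applied.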